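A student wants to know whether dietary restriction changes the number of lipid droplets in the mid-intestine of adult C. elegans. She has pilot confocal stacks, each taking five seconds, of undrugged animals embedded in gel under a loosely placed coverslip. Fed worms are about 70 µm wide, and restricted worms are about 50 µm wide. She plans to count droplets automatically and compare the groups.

**1. Why might her counts mislead her?**

Moving droplets can be missed or counted twice. Even in 30% w/v Pluronic F127, an uncompressed adult shifts around 120 µm during one stack. For ordinary adults, 40 µm spacers still allow around 24 µm. Only firm friction against the glass, together with the gel, brings this down to 1–2 µm.

**2. How should she mount each group?**

She should flatten both to half their width or slightly less, so that compression, 1 − (bead diameter / worm diameter), is 0.5–0.6. Fed worms need 30 µm polystyrene beads, giving 0.57. For restricted worms she can try 20–25 µm, although that scaling is an extrapolation. She mixes the beads into F127 at 4°C, presses the coverslip onto a single bead layer within two minutes, and lets the gel set at room temperature. Sessions of up to ten minutes are well tolerated.

**3. What must she verify before comparing diets?**

Success differs among laboratories, so she should track landmarks at five-second intervals in both groups. Unequal motion could imitate a dietary effect. Droplets may still shift a few microns internally and need registration.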